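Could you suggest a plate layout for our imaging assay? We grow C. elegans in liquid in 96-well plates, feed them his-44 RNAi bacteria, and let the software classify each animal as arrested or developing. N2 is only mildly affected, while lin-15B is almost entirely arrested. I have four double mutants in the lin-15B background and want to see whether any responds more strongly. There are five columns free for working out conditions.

Most people would fill those columns with twofold dilutions, but the first halving could jump over everything useful. A clone that barely affects N2 may push lin-15B only just past the arrest threshold, and a modest cut can then nearly abolish the response.

Match the optical densities of your RNAi and empty-vector suspensions. Keeping total food constant, give lin-15B 100%, 85%, 75%, 67% and 50% RNAi bacteria across the five columns. Pick the highest proportion at which about 5–20% of animals arrest. That looks low, but enhancement can only move it upward. If arrest vanishes between two columns, test between them or try the doubles at the weaker dose. Dilute further only if the last column remains heavily arrested.

Then run each double beside both parents, using the same suspensions, a moderate temperature and vector-only wells for every genotype. Check hits with an inherently weak clone such as myo-2.

I am extrapolating from sparse evidence with cel-1, so let those five columns tell you where his-44 falls in liquid.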